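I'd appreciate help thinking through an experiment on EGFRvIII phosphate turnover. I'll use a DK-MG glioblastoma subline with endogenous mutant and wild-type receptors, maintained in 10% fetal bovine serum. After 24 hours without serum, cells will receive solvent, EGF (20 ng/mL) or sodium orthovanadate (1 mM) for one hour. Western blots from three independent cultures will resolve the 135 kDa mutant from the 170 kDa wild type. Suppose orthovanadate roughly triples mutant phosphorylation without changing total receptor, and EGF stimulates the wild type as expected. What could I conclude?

The phosphorylation seen on a blot reflects a balance between kinases adding phosphate and phosphatases removing it. EGFRvIII is active without ligand, but that does not mean its tyrosines are fully occupied. If phosphate is continually removed, inhibiting tyrosine phosphatases should raise the signal. Unchanged total receptor excludes accumulation of protein as the explanation, the size difference separates mutant from wild type, and the EGF response shows that the starved cells remain responsive.

One concern is that orthovanadate acts broadly. It could increase phosphate addition by activating wild-type EGFR or Src-family kinases, as well as slowing removal from the mutant. For this to overturn the interpretation, nearly all of the rise would have to come from extra kinase activity, with the mutant itself scarcely being dephosphorylated. That is unlikely, because EGFR tail tyrosines are readily attacked by phosphatases and the mutant retains the same tail. Indirect effects may contribute to the size of the increase without changing its basic meaning.

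Another concern is that prolonged culture may have altered the line's signalling. Drift could change receptor or phosphatase abundance, and hence the fold increase, but it would have to create phosphatase control of the receptor from nothing to make the finding an artefact. That is implausible for such a general feature of tyrosine kinase regulation. The comparison is also within one subline expressing its receptors endogenously, so culture history mainly limits extrapolation of the exact number to tumours.

The reasonable conclusion is that EGFRvIII in these cells is only partly phosphorylated at baseline and undergoes continuing phosphate turnover, restrained by vanadate-sensitive phosphatases. If the blot is linear, tripling implies that average basal occupancy of the detected sites is at most about one third. The result does not identify the phosphatase or give a turnover rate, which would require following signal decay after acute kinase inhibition.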